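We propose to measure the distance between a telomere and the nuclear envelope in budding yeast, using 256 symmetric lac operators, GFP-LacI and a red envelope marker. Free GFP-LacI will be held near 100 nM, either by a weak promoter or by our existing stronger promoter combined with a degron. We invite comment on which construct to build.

These routes give the same pool of protein but different molecular lifetimes. That matters for anything that stays bound a long time, because being degraded on a site vacates it just as dissociating does.

With LacI, this is probably why the degron route yields spots about 15-fold fainter on ordinary operators at your intended background, though the tag may also impair binding directly. The gap on your tighter symmetric operators may differ, but you could lose precision in locating the telomere, and in many cells might not find it.

Please build the weak-promoter version with stable protein, since equal free concentrations will not buy you equal occupancy here. Fuse GFP to the C-terminus, away from the DNA-binding domain. I would also add a short calibration to the proposal: image several expression levels at fixed settings, locate the point where spots stop brightening as background rises, and adopt the lowest level close to it.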